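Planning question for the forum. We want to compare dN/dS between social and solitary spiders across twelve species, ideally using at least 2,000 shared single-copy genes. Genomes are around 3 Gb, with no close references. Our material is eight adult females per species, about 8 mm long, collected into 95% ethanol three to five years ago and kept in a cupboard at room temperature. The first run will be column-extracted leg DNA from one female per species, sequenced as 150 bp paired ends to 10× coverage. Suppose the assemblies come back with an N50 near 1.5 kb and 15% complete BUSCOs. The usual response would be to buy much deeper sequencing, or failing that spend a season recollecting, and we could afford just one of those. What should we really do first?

I wouldn't read those assemblies as proof that your material is ruined. A repetitive, heterozygous 3 Gb genome at 10× could assemble that badly from fresh DNA. Nor would I assume depth will cure it. Water carried in by the spiders allows slow hydrolysis at room temperature, and if the inserts are short, extra reads will not bridge repeats and introns. Microbial contamination seems a weaker explanation with legs, and mapping to a relative is limited by your lack of close references. Protein-guided recovery would find some exons, but I wouldn't count on 2,000 genes shared across twelve species.

But do you need genomes? For dN/dS you need coding sequence. Assuming 20,000 genes with 1.5 kb of coding sequence each, that is 30 Mb, so about 99% of deeper sequencing would go elsewhere. Transcriptomes avoid the introns and most repeats, which is the real attraction of recollecting.

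That makes me look again at the ethanol. You used it to keep DNA, but by dehydrating tissue it also suppresses RNases, and it does not crosslink as formalin does. After years in a cupboard I would expect fragmented RNA, and it may be useless, especially if penetration was slow or the ethanol became diluted. Yet fragments of one or two hundred bases can still be sequenced and assembled through their overlaps. You have seven untouched females per species, so finding out costs little.

The method matters, because poly(A) selection of broken RNA would mostly return 3′ ends, and a poor integrity score would not tell you whether random priming could work. The useful test is how much coding sequence actually assembles.

So hold the money and first run an RNA pilot on one prosoma from each of three species, including your oldest material. Make DNase-treated, random-primed libraries with rRNA depletion suited to spiders, and count the well-covered single-copy orthologues they share. If that comfortably exceeds 2,000, leaving room for losses across twelve species, sequence the rest from the cupboard. Otherwise, recollect for RNA. I am unsure that the RNA has survived, but confident that this test should precede either large expense.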